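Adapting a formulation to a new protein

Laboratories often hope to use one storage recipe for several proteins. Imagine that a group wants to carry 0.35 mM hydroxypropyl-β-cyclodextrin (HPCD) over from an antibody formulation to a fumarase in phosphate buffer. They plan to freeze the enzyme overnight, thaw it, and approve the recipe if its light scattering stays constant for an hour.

Approval should rest on recovered protein. Constant scattering is also what a ruined sample gives once its aggregates have ceased to grow. HPCD near this concentration can reduce particles in an antibody solution, but glutamate dehydrogenase in phosphate needs 75 mM, and precipitates almost completely at the 1 mM that makes its trace flat. The proteins, formulations and assays differ, and the reason for the contrast is unknown, so neither dose can be assumed for fumarase.

Freeze the enzyme with 0, 0.1, 0.35, 1, 10, 50, 75 and 100 mM HPCD, and include 50 mM sorbitol as a promising alternative. Keep an unfrozen twin of every sample. Thaw, centrifuge, and calculate the precipitated fraction, 1 − A/A₀, from the 280 nm absorbances of the thawed supernatant (A) and its twin (A₀).

Because a spin can leave inactive enzyme and small aggregates in solution, follow with an activity assay and sedimentation velocity. Write into the new recipe the smallest dose that prevents precipitation and yields sound enzyme.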